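A cardiac biologist would naturally assume that a fluorescent reporter for the activation protein αSMA marks every fibroblast containing it. Soon after a heart attack in mice, however, most such cells are dark, probably because the reporter trails the protein.

Likewise, someone delivering three premixed plasmids to cultured cells expects one marker to vouch for all three. For unknown reasons, many marked cells fail to show the full set. In both cases, one kind of expression is trusted to predict another.

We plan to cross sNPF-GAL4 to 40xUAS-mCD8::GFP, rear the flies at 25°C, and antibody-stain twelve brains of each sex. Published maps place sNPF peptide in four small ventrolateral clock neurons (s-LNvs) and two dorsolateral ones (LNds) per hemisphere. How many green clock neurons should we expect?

This forecast also crosses from one kind of expression to another, and any cell where they disagree upsets it. The peptide corresponds to αSMA or the trusted marker, and GFP to the signal expected to accompany it. Multiplying out the map gives 96 s-LNvs and 48 LNds per sex, which is far too many.

The size of the error has to be known from experience. This driver rarely labels either group, probably because it reproduces only part of the gene's regulation. Expect about zero in females and under 0.5 of each per hemisphere in males, meaning fewer than twelve of each across the male brains. These estimates rest on few animals, so pilot each sex, identifying cells by Timeless and PDF staining before scoring GFP.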